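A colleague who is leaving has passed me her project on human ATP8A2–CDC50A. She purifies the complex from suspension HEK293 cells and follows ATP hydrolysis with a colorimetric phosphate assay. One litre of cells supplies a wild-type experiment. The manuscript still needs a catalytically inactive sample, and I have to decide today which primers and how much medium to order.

The standard choice is to turn the phosphorylated aspartate into asparagine and transfect the usual litre, but that substitution can cost most of the protein. In yeast Drs2p–Cdc50p it severely depresses expression of both partners. A nearly empty eluate also loses any contaminant bound to the complex, so its inactivity would not identify our enzyme.

That evidence concerns one complex in one host, and the human mutant may express normally. I will therefore order primers for both it and the glutamate-to-glutamine change in the dephosphorylation motif. I favour the latter, whose Drs2p counterpart, E342Q, is inactive and purifies in normal amounts.

The bulk medium can wait for small parallel transfections. I will probe equal membrane protein for ATP8A2 and CDC50A, then compare eluates from matched culture volumes against diluted wild type. Dividing one litre by each mutant's fractional yield gives the volume to order.

Finally, I will measure hydrolysis with and without phosphatidylserine. The sample I choose must match wild type in both subunits and in background per eluate volume, while showing no lipid response.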